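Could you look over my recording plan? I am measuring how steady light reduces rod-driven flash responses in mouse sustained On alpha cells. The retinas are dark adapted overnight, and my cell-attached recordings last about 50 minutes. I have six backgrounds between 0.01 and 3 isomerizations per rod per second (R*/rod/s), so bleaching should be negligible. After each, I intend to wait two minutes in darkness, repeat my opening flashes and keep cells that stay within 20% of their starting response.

I would move your stability check onto a dim background. In primate On parasol cells, a circuit nonlinearity suppresses weak responses in darkness and appears to weaken after light exposure, even without appreciable bleaching. If your cells share it, your rule could reject healthy cells and pass fading ones. The evidence comes from small macaque samples, so check in mouse.

In pilot cells, find a dim background where doubling a weak flash doubles the response and repeated blocks agree. Try the primate working level, 0.05 R*/rod/s, first. Also compare dark responses before and after your series. If they change while gain on that background holds, darkness is an unreliable check.

For the experiment, use fresh tissue and collect every dark response first, at several flash strengths. Measure your dim reference immediately, then repeat it with identical flashes after each test background. Calculate gain as baseline-subtracted response divided by flash strength. Once reference gain plateaus, compare it with its first value, and exclude stretches with persistent shifts beyond trial-to-trial uncertainty. Any normalization to darkness should use only the opening block.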